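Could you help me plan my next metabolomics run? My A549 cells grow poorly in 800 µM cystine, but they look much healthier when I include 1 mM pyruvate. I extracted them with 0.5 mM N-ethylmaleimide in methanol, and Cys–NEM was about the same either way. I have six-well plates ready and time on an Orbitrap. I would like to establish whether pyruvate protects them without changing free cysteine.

Your data leave that open. Pyruvate traps cysteine as a reversible adduct, 2MTDC, and NEM draws it back out during extraction. You measured free and trapped cysteine together. Use the permanent conjugates of cysteine with triose phosphates, 1DC and 3GC, to follow the free fraction.

1. Seed matched wells for plain extraction, NEM extraction and cell volume.
2. Incubate 2.5 mM labelled cysteine separately with 1 mM dihydroxyacetone phosphate or glyceraldehyde-3-phosphate for one hour at 37°C. Quench these standards with ten volumes of NEM solvent.
3. Wash the plain wells twice with ice-cold saline and scrape into 500 µL of NEM-free 80% methanol.
4. Spin, dry 350 µL, and redissolve in 40 µL of 80% methanol per µL of cells. Set some aside for 2MTDC before adding standards.
5. Run HILIC, identify both peaks at [M−H]⁻ 192.0336 against the standards, and compare standard-normalised areas.

If conjugates drop while 2MTDC climbs and Cys–NEM holds, you have evidence of sequestration. It is indirect, so check that pyruvate has neither depleted triose phosphates nor increased conjugate export.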